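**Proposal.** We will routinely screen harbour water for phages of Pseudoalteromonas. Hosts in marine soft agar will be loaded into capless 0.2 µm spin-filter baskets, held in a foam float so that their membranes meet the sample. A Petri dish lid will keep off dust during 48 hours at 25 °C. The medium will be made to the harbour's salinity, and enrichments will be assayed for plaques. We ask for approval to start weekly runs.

**Review.** Salt moving across the membrane and stressing the host would be most readers' concern, but matching the salinity deals with that.

Mine is that the cultures ride above the waterline, with air passing freely over them. A wet underside makes a vessel look self-filling, when its contents may be evaporating or sinking towards the outside level without being replaced.

Those are the probable reasons why multiwell filter plates perform badly under loose lids, where coliphage titres fall in broth and recovery from soft agar fails. Each basket is in effect one such well, and the dust cover seals none of them. I can't say that a marine host at 25 °C will suffer equally. However, you rely wholly on agar, the more vulnerable format, and could log weeks of false absences.

Please close each basket with adhesive PCR film, pressed all round the rim while you hold the basket by its sides, and keep the float in a lidded tray wrapped with Parafilm. Don't substitute breathable film without validating it. In plates, phages cross with no evaporative pull, and the restricted air still permits enrichment on aerobes.

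Before starting, do one run on seawater spiked with a known phage of your host at 10^6 PFU/mL. Basket titre divided by reservoir titre should be near one without hosts and well above one with them, and the contents should not shrink. I would approve weekly sampling once those conditions are met.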